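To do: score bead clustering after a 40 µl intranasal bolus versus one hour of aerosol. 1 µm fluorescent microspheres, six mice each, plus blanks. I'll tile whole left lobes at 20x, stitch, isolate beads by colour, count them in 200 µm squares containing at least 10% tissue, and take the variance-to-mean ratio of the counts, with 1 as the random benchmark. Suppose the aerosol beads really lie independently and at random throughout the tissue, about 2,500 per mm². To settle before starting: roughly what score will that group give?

The obvious expectation is 1, since independent, random beads give Poisson counts. A full square covers 0.04 mm² and should average 100 beads, with a variance of 100.

That requires equal tissue in every square, however. My cutoff admits squares with 10% to 100% tissue, so expected counts run from 10 to 100. For tissue fraction f, the score becomes 1 + 100 × variance(f) / mean(f).

As a rough estimate, suppose 15% of squares straddle edges or large lumens, with coverage spread evenly over that range, and the rest are full. Mean coverage is then about 0.93 and its variance about 0.036, giving a score near 5. More partial squares would push it higher. The bolus group won't cancel this, because the inflation depends on bead density and section shape.

I should compare each lobe with simulations scattering the same number of beads randomly within its own tissue mask. The benchmark of 1 fails here: expect roughly 5, perhaps 3 to 10, with no true clustering.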